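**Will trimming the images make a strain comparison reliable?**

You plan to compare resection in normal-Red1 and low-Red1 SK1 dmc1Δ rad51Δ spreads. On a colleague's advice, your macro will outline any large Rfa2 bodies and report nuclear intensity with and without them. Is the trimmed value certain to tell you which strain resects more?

No. Masking is the first thing to try, but it is unproven as a resection assay. These DAPI-poor clumps increase as Red1 falls and are frequent even in rad50S, which cannot resect. If those in your strains hold some resected DNA, however, masking discards real signal.

Keep both intensities, tabulate clumps separately and add a matched rad50S sample. Then run a CCT6 Southern, taking the lane fraction in bands above the parental band, less its 0 h value. Decide which strain resects further from that result and separately measured break levels.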